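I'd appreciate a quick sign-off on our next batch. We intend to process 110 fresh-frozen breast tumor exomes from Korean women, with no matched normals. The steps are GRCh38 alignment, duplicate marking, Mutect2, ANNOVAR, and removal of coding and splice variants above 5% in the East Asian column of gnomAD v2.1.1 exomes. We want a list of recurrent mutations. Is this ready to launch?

Fixation artifacts are the first thing most reviewers ask about, and frozen tissue spares you those.

My concern is that a single lookup decides what gets thrown out. It feels safe because common things are easy to count accurately. But that accuracy applies only to things that made it into the table, and the rest pass unchallenged.

Your table, v2.1.1 on GRCh38, has no record of certain very frequent alleles. The explanation is probably some mixture of liftover, indel calling, coverage and quality control. As written, the run will underfilter, and ordinary Korean polymorphisms will appear among your recurrent breast cancer mutations.

Change the annotation before launching. Even for coding variants at 5%, the release can shift the number removed by tens of percent, with v4.0 removing about a quarter more from a germline caller's output, though your figure will depend on how many inherited alleles Mutect2 has already excluded. Normalize the variants and use current ancestry-matched frequencies, never filling an empty field with zero. Drop a call if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. The Korean panel is not enough by itself. Since a wider filter can also discard real mutations, inspect quality flags and allele numbers for the extra removals, especially those common only in gnomAD exomes. Then check highly recurrent survivors against one more local resource.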